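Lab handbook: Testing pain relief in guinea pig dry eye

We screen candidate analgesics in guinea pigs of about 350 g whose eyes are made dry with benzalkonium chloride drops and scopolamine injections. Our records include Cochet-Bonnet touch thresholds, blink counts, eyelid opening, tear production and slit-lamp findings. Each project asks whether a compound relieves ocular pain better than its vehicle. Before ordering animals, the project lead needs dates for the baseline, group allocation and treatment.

Book five weeks, with the pain baseline on day 21 and induction running to the end. These corneas become nearly numb before they become hypersensitive, so a one-week schedule borrowed from mice can capture the opposite of the intended state.

1. Measure sensitivity before induction and set aside saline controls. These define normal. Agree on veterinary monitoring and humane endpoints, because some ulcers may worsen.
2. Instill 0.2% benzalkonium chloride in both eyes three times daily, and inject 0.5 mg scopolamine hydrobromide subcutaneously four times daily. The dates below depend on this regimen.
3. Around day 10, expect epithelial defects, edema, occasional ulcers and little response to touch. Do not allocate animals or abandon the model. The numbness probably reflects acute injury and passes despite unchanged dosing.
4. On day 21, record spontaneous blinks and eyelid opening first, since contact disturbs both. Then shorten the filament from 60 mm in 5 mm steps until two of three touches cause a blink. Longer means more sensitive: expect roughly 50 mm, against 25–30 mm in controls.
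5. Randomize when edema and ulcers have largely cleared, staining and low tear production persist, and sensitivity exceeds that of controls. Otherwise, review welfare and retest later, so that the natural reversal is not confused with a drug effect.
6. Treat on days 22–35 while giving both inducing agents. Stopping them would mix recovery with treatment.
7. Compare with vehicle-treated model animals on the same days, and confirm that they stay hypersensitive. Their readings tend to climb toward the 60 mm ceiling.
8. Credit analgesia only if thresholds approach normal without corneal deterioration, because damage also dulls sensation.

This timing rests on limited evidence from male albino animals, and the earliest usable day is unknown. Before changing species or dose, or withdrawing induction, pilot with serial slit-lamp and sensitivity checks for at least three weeks.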